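It is easy to take brisk firing at the start of a recording for a cultured neuron's natural activity. In fact, approaching and sealing the pipette launches a calcium wave that leaves some nearby neurons unusually excitable for minutes. Gaining access to a living cell can change how it behaves.

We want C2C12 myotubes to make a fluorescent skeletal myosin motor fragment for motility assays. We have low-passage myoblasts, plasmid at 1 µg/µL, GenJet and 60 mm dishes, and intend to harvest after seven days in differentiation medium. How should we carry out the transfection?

This job also requires getting into cells just before relying on their normal behaviour, so their reaction can carry over into the result.

| Part | Neurons | Myoblasts |
|---|---|---|
| Usual access | Sealing a pipette | Transfecting in suspension, as the manufacturer advises |
| Disturbance | Mechanical force | Probably detachment and concentrated polymer |
| Effect | Firing rises | Fusion and expression fall |
| False inference | The cells are naturally excitable | The construct expresses badly |

The remedies differ. Neurons settle within about ten minutes, whereas suspension-transfected C2C12 cultures still have few, dim myotubes days later. Avoid the suspension method and keep the myoblasts attached.

Seed 600,000 cells per 60 mm dish and grow them to roughly 95% confluence. Leave 5 µg plasmid and 20 µL GenJet in 500 µL serum-free DMEM for 15 minutes. Exchange the growth medium for a separate 500 µL of serum-free DMEM, enough to keep the layer covered, and add the complexes dropwise. After 20 minutes at 37°C, add 5 mL warm growth medium. About 3.5 hours later, rinse with PBS and start differentiation in medium containing 2% horse serum and 1 µM insulin.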